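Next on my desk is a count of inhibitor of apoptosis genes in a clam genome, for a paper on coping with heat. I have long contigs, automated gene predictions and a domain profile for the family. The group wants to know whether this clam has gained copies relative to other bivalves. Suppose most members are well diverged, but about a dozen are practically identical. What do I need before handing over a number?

That dozen would stay provisional until I knew what surrounded them. In whiteleg shrimp, a large DNA virus sits in the genome in multiple copies, and its host-like genes appear to exaggerate the hyperglycemic hormone and innexin counts. I can't infer from that how common the problem is in clams or in this family, so I'll look at my own contigs.

Rechecking the models won't answer it. The viral genes in shrimp have reading frames, domains and predicted introns like any others. Ordinary depth won't help either, since insertions assembled separately can each have it.

I need the extent and contents of the repeat. I'll align the contigs to each other and keep going until the shared sequence ends, even if that takes hundreds of kilobases. Then I'll run protein and profile searches over all of it. Several large DNA virus genes around a copy, say DNA polymerase, capsid and envelope genes, make that copy virus-borne. Where a contig ends too soon to tell, I'll write "undetermined".

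The group will get separate host, viral and undetermined totals, and I'll use the host total for the bivalve comparison.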